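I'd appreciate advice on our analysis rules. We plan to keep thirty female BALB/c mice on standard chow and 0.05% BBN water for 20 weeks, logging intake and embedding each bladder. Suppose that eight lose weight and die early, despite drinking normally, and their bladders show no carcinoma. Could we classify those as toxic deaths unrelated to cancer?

You would be clearing a whole animal on the evidence of one organ. A carcinogen's preferred site can change with the host, and tumors in unexamined places then get recorded as nonspecific illness.

Your eight negative bladders would exclude only bladder cancer. Calling the deaths toxic would probably overstate toxicity and undercount malignancy.

In BALB/c females on this regimen, the most likely cause is invasive carcinoma of the renal pelvis or ureter. We don't know why, but upper tract cancer is roughly five times as common as bladder cancer in these mice, and deaths before week 20 are frequent. Move your endpoint to about week 17, and section both renal pelves and both whole ureters from every animal. Attribute a decline to upper tract cancer when histology shows invasion and drinking stayed normal, and otherwise investigate further. List unexamined deaths as undetermined, and calculate incidence with them counted first as negative and then as positive.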